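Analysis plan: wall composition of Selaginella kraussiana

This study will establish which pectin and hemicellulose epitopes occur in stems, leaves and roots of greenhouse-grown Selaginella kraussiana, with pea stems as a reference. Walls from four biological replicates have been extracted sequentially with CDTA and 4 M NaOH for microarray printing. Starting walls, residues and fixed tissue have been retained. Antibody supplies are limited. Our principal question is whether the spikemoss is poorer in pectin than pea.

All pectin antibodies (JIM5, LM19, LM5 and LM6) will be allocated to the spikemoss NaOH extracts before any other use. Alkali is the main route by which spikemoss pectin epitopes are released, so a comparison confined to CDTA could create an apparent deficit relative to pea. Spikemoss CDTA extracts will be added as supplies allow, because support for this pattern is strong in only one species.

JIM5 will remain in the alkali panel despite the expected loss of methyl esters, as it can detect homogalacturonan extracted with 4 M NaOH. Since this behavior varies among laboratories, LM19 will indicate whether JIM5 is missing unesterified homogalacturonan.

Xylan, xyloglucan and mannan antibodies will be limited to NaOH for spikemoss, where nearly all their signal is expected. Pea stems and any other tissue with no established extraction pattern will first undergo a small pilot with the full panel on both extracts.

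Signals will be read from unsaturated spots corresponding to equal starting wall mass. Wherever both extracts are probed, we will compute an alkali share for each antibody and tissue, defined as NaOH signal / (CDTA signal + NaOH signal). An extract will be excluded only when its contribution is negligible across replicates. Shares will not be treated as mass fractions, and NaOH readings will not be used to infer esterification in the living plant.

Unexpected signals will be tested on duplicate arrays pretreated with buffer alone or with increasing doses of a polymer-specific enzyme. We will accept a signal as genuine if digestion reduces or abolishes it relative to buffer.

A conclusion of low pectin will require sugar analysis of starting walls, both extracts and final residues, because the arrays are semi-quantitative and extraction is incomplete. Prolonged extraction will not substitute for this accounting. Fixed sections will be immunolabeled to look for pectin that neither solvent releases.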